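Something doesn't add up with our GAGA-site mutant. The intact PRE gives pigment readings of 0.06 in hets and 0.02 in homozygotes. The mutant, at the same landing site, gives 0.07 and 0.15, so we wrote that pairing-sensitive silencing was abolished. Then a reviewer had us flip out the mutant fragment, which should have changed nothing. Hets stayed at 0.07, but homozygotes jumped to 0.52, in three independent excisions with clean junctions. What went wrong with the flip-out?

Probably nothing went wrong. Three clean, independent excisions agree, so the likeliest explanation is that your mutant fragment still silences in homozygotes. The rise from 0.07 to 0.15 looked like simple dosage, but that assumed the reporter alone would double. At this site it rises about sevenfold, perhaps through pairing-dependent activation or a nonlinear pigment response.

Against the 0.52 baseline, the intact PRE represses homozygotes about 26-fold and the mutant about 3.5-fold, while neither does much in hets. The GAGA mutation therefore weakens pairing-sensitive silencing substantially without abolishing it. Treat the 26-fold as approximate, since 0.02 is probably near background.

To confirm, flip out the intact PRE too, and measure it alongside the mutant excisions, both parent lines and, if available, empty vector at that site, all matched for age, sex and temperature. If all the fragment-free homozygotes read near 0.52, the baseline is settled. If empty vector reads nearer 0.15, suspect the leftover recombination site or background introduced with the FLP stock, and backcross before remeasuring. A neutral spacer of the same length would address whether excision simply brought an enhancer closer.

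In the paper, change "abolished" to "strongly reduced" and normalize each genotype to the excision of matching zygosity. Recheck any other constructs you judged against a twofold expectation, as they may retain silencing too.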